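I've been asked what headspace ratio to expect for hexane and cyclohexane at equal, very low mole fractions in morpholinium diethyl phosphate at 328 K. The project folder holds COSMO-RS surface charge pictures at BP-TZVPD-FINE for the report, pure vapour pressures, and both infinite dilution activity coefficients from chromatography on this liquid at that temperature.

Seeing the highest level beside hydrocarbons makes me pause. Costlier input can worsen a fitted model's predictions, probably because its own approximations dominate. In these liquids FINE can overshoot alkanes tenfold, though it is best for alcohols, ketones and ethers. For hydrocarbons, the cheapest level, BP-SVP-AM1, tends to be closest but low, and BP-TZVP lower. With mixed reports, I'd check all three by family if I were predicting coefficients.

But that error needs a computed coefficient to enter my arithmetic, and mine are measured. FINE only supplies pictures. I'll multiply each measured coefficient by its vapour pressure, and expect the ratio of those products.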